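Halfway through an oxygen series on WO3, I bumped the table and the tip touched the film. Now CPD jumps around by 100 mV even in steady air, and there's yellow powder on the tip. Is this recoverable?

Yes, very probably. The yellow powder is almost certainly WO3 from your film, and loose grains on the tip charge up and shift as it vibrates, which can easily cause 100 mV jumps. The data from before the bump are still good.

Retract the tip, switch off the vibration and backing voltage, and let the stage cool. Remove the tip if your probe allows it, blow it gently with dry nitrogen, then rinse with isopropanol, using a wet lint-free swab lightly if needed. Avoid abrasives on gold plating, and don't wipe or sonicate a fine mesh. Blow loose debris off the film too.

Once the tip is dry, measure gold or freshly cleaved graphite for half an hour in steady air. If the noise is back to its usual few millivolts, the probe is fine. If it still jumps, check under a magnifier for remaining powder or a bent or loose tip, then reseat the signal and ground leads. A distorted or unsteady raw waveform points to the tip or its mounting. Replace the tip if it is bent, has lost its plating or won't settle.

If the reference is quiet but the WO3 still jumps, suspect the scraped spot or the sample's ground contact. Move to an intact area a couple of tip diameters away, and compare the film resistance with its earlier value at the same temperature and gas. A much higher or erratic reading suggests a loose contact or a scratch across the current path, and only the scratch might need a new sample.

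Rerun the whole oxygen series after your usual conditioning, because cleaning can shift the tip's work function and the two halves won't share a zero. The old half makes a useful check, since the step sizes should match despite the offset. Photograph the scratch so you can avoid it when repositioning.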